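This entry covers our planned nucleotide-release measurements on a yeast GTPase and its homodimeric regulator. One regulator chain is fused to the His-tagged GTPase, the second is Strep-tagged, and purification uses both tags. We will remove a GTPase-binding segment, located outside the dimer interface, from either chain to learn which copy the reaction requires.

1. Make the wild type, both single deletions, the double deletion and unfused controls. Each mutant needs the fused wild type as its reference.
2. Incubate every construct for one assay's duration at the assay's concentration and temperature, in its buffer. This matters most, because tags certify composition only at capture. Tethered MglA–MglB partly disassembles when its fused chain loses the partner-binding region, and our yeast pair could share that weakness.
3. Gel-filter the incubated sample, and determine each peak's mass by light scattering or its subunit ratio on a gel. Look for free full-length dimers and oversized assemblies. Retention alone can mislead, as free MglB dimer elutes with the intact wild-type complex.
4. Measure hydrolysis and nucleotide association too. The unstable MglA–MglB preparation is defective in both while releasing GDP almost normally, so release alone can hide an important segment.
5. Label rates from any construct that separates as rates of a mixture. Decide which copy the yeast GTPase needs using only the constructs that pass step 3.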